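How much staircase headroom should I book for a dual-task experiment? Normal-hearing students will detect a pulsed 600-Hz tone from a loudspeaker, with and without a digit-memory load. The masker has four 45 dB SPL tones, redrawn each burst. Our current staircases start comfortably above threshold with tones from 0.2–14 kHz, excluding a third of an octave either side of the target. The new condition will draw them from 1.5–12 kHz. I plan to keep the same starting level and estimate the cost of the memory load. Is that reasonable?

Yes, keep your starting level. Narrowing a sparse random-tone masker calls for extra headroom when the remaining band surrounds the signal. Going from six octaves to three around the target raises thresholds by about 20 dB on average, well beyond the 4 dB suggested by density, so staircases can begin too low. That would matter if you paired your 600-Hz target with 0.2–1.5 kHz, or used 1.5–12 kHz with a 4000-Hz target.

Your new band, however, begins more than an octave above 600 Hz. Bench experience is that bands so far from the signal barely mask, and they need no allowance. A level that is comfortably audible with your broadband masker will serve here, and adding 20 dB would only spend trials on the way down.

Run your ordinary staircases, mixing loaded and unloaded runs for each student. Take the memory cost as the loaded threshold minus the unloaded threshold with the same masker, and book the sessions with no extra headroom.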